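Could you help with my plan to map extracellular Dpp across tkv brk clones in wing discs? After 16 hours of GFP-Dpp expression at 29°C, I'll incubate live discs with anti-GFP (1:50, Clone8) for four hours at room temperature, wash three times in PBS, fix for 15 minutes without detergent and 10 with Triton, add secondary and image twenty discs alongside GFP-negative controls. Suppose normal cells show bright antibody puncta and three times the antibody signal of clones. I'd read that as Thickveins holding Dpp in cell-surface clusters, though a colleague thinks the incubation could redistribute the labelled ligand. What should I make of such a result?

That result would not show that Thickveins holds Dpp in surface clusters. Your colleague is right, and many of the puncta would probably be endosomes containing antibody taken up during staining.

Live disc cells keep endocytosing at room temperature. Uptake takes minutes, so four hours allows many rounds of antibody binding to GFP-Dpp and entering cells with it. PBS washes cannot remove that pool, and your Triton step then lets the secondary reach it. The image therefore combines surface ligand with hours of accumulated uptake. A bivalent antibody could also cross-link the dimeric ligand and encourage clustering.

This does not cancel out between clones and their neighbours, because they differ in a receptor that can internalize Dpp. Normal cells could accumulate three times the signal even if surface levels were similar. The difference could reflect binding, uptake or both. Your GFP-negative discs measure nonspecific staining and fluid uptake, but cannot reveal antibody carried in by GFP-Dpp.

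Instead, incubate the discs with antibody in ice-cold medium for roughly 30 to 60 minutes, wash cold, fix, and apply the secondary without detergent. Cold largely stops endocytosis, and omitting detergent limits detection of internal antibody. You could also co-stain some discs from your original protocol for Rab5 or Rab7 to identify the puncta. If the threefold difference survives cold labelling, you would have good evidence that Thickveins helps set surface Dpp levels.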